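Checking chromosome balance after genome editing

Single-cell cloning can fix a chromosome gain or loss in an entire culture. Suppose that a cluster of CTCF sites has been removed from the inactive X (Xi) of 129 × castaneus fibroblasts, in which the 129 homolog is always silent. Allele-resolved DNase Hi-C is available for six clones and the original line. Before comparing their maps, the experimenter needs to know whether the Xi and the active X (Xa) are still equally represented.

Although total read counts look like a natural measure of dosage, contacts within a chromosome (cis) overrepresent the Xi. The excess can be around ten to twenty percent and can be greater in structurally edited clones, so the original line is not a dependable correction. Dosage should instead be calculated from contacts between chromosomes (trans).

Select nonduplicate trans pairs whose ends both reach mapping quality 30, and remove X-to-X pairs. Determine the strain of each end from its own variants. After excluding autosomes with clearly aberrant allelic ratios, calculate for each library:

Xi/Xa = (129 X ends / castaneus X ends) / (129 autosomal ends / castaneus autosomal ends).

A balanced clone should lie near 1, within the range of autosomes normalized likewise, whereas an extra Xi throughout the clone gives about 2. Elevation that appears only when cis pairs are restored suggests an artifact.

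This approach has been examined in few lines and may miss rare aneuploid cells. Genomic DNA offers an independent ratio, and karyotyping supplies absolute numbers.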